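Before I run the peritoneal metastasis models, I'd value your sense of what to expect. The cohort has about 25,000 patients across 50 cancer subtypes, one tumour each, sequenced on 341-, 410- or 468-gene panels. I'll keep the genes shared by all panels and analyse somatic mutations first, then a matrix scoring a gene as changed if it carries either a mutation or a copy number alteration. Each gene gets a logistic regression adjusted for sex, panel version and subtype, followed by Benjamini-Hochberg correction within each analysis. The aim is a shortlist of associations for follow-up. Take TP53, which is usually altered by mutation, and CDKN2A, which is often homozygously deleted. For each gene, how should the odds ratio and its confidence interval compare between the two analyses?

An either/or matrix scores each patient once per gene, so merging only moves patients with a copy number change and no mutation into the altered group. Could correlated calls count the same signal twice? A tumour with both still scores one, so heavy overlap would simply make the two analyses agree. What matters is how many patients switch groups.

For TP53, few will switch, assuming the usual calls of deep deletion or amplification. Its odds ratio and confidence interval should be nearly unchanged, as expected from essentially the same comparison.

For CDKN2A, many will switch, because homozygously deleted tumours usually have no mutation to call. The larger altered group should narrow the interval on the log scale, by roughly 30–40% if carriers double or triple. If deletion and mutation have similar associations with peritoneal spread, the odds ratio should stay similar or move slightly further from one, because deleted tumours no longer dilute the reference group. If their associations differ, it will shift towards that of the deletions.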